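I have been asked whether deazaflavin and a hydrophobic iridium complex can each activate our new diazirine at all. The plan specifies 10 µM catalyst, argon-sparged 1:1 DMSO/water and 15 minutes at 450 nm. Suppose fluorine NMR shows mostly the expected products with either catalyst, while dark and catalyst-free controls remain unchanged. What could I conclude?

Two quite different catalysts share one solvent, which makes me pause, because a common setting can shortchange the candidate it suits less. Here that would be deazaflavin. Under light it turns DMSO into dimethyl sulfone and breaks down sooner, so a ranking would call for testing it in buffer with only stock carryover.

But to mislead me, that loss must either hide activity or enter a comparison of performance. My question is yes or no, and the supposed answer is already yes. Losing some catalyst cannot undo that, and the controls exclude activation by light alone or in darkness. I would keep the planned solvent and report that both catalysts activate this diazirine.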